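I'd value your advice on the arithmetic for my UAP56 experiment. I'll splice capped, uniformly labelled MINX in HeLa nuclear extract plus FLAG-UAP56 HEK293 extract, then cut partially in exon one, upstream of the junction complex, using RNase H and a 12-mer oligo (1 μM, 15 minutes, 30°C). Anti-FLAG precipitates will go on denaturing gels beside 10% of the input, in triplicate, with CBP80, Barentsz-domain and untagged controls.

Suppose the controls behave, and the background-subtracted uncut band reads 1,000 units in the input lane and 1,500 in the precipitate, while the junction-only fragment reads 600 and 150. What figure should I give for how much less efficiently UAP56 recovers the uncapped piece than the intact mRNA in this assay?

I'll start by comparing each species with its own input. The input lane holds 10%, so the totals are 10,000 units of uncut RNA and 6,000 of fragment. Recovery is then 1,500/10,000, or 15%, against 150/6,000, or 2.5%. The shorter fragment carries less label per molecule, but that cancels within its own ratio.

Could anything run out or keep reacting? I'd roughly estimate the RNA at a nanomolar or less, so 1 μM oligo is in about a thousandfold excess, and cutting could continue on the beads. But an hour or two near 4°C, with the enzyme perhaps ten to thirty times slower, amounts to only a few minutes at 30°C, and that would mostly remove intact RNA and add fragment, slightly shrinking the difference. Limiting beads would lower both recoveries together, since the two species share a tube. To erase the difference, something would have to act sixfold selectively, and neither effect comes close.

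I also wonder whether the particular MINX sequence matters, since cutting removes part of exon one along with the cap. UAP56 has little sequence specificity, and the Barentsz control, if it behaves, shows that the fragment retains a precipitable junction complex. A contribution from the lost RNA would matter for assigning the whole effect to the cap itself or generalising to other transcripts, but it cannot alter the recovery measured for these two species.

I would report that UAP56 recovers the uncapped, junction-containing fragment sixfold less efficiently than intact mRNA, at 2.5% versus 15% of input. That is about 17% of the intact recovery, or an 83% reduction.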